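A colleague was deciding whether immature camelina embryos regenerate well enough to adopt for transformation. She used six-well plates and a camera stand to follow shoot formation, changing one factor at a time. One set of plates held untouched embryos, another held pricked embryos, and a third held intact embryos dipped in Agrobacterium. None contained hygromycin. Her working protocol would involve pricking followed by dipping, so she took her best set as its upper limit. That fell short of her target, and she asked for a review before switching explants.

The explant should not be rejected yet, because none of these plates received the treatment she intends to use. Changing one factor at a time assumes that inoculation acts alike on intact and wounded tissue. In these embryos, it may do nothing to intact tissue yet raise the shoot yield of pricked tissue two- to threefold. Her best set is therefore no upper limit, however accurately the camera records it.

She should repeat the screen as follows.

1. Collect embryos 1.2–1.6 mm long, 12–14 days after pollination, and pre-culture them for three days.
2. Set up untouched, pricked, inoculated, and pricked plus inoculated groups. Add a pricked group that goes through the inoculation procedure without bacteria. Give each group at least three plates of 20 embryos.
3. Where wounding is assigned, puncture the hypocotyl three to five times with a 0.3 mm needle just before immersion.
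4. Inoculate at OD600 0.3–0.6 with 150 µM acetosyringone. Hold a 450 mbar vacuum for three minutes, vent slowly, wait twelve minutes and blot.
5. Co-cultivate in darkness for 48 hours at 21°C.
6. Allow four weeks for initiation, two for elongation and four for rooting, moving to larger vessels as needed. Use 150 mg/L Timentin for all groups and omit hygromycin.
7. Calculate adventitious shoots per starting embryo, treating each original plate as one replicate.

The interaction is (combined − pricked) − (inoculated − untouched). A value clearly above zero means that inoculation adds more shoots after wounding. The decision to keep the explant should rest on the combined group's own yield.

Evidence for the stimulation is narrow, and her line may respond differently. The mock group will help show whether any gain comes from the bacteria or from media and handling. Transgenic recovery will need its own estimate under selection.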